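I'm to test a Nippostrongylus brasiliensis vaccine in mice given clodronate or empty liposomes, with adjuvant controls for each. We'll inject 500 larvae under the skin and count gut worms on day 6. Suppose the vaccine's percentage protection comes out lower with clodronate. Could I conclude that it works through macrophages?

I'd be removing cells that respond to wounds, causing wounds, and measuring whoever remains. Whenever a treatment affects who reaches the endpoint, selection can pass for an effect. These larvae tear through the lungs on their way to the gut. If the most heavily infected depleted controls died, my denominator would shrink, and protection would look weaker even with immunity intact.

That's only a suspicion for this worm. But with Heligmosomoides polygyrus, unvaccinated CCR2 knockouts, which recruit monocytes poorly, can die with gut bleeding on days 7–9, possibly from failed repair, while vaccinated knockouts live and clear it. With clodronate, even vaccinated mice can die.

So I'll pilot depletion in unvaccinated, vaccinated and uninfected mice, with humane endpoints, watching closely from the lung stage onward. If any decline, I'll sample matched groups earlier. I'll record survival, and rest my conclusion on depleted versus undepleted vaccinated mice, provided both groups come through.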